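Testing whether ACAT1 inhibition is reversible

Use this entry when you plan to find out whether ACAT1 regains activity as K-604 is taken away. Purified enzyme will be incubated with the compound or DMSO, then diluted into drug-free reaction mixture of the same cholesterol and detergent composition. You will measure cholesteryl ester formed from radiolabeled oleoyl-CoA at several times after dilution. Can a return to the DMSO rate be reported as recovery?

It can. Interpretation gets harder when living cells such as N9 microglia are treated with K-604 and washed, because their esterification rises well above control and no longer simply tracks enzyme recovery. Here the compound meets only purified protein at fixed cholesterol. No cell is present to respond, so the ordinary reading holds.

1. Determine the IC50 under your reaction conditions, because it sets the concentrations used below.
2. Incubate enzyme at 100 times its assay concentration with K-604 at ten times the IC50 for 30 minutes. Carry a matched DMSO tube alongside, since purified enzyme can lose activity on standing.
3. Assay a portion of each with its drug or solvent concentration maintained. This establishes the starting inhibition.
4. Dilute the remainder 100-fold into drug-free mixture, bringing K-604 to one tenth of its IC50. Keep lipid and detergent concentrations constant, because changing either can alter the rate.
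5. Add K-604 at that final low concentration to a portion of the diluted DMSO sample. This shows what carryover alone does. For a simple inhibition curve, expect about 90% of the vehicle rate.
6. Withdraw aliquots immediately and at 15, 30 and 60 minutes, and react each with radiolabeled oleoyl-CoA at 37°C. Use a short, fixed reaction within the linear range so that counts represent the rate at that time.
7. Stop with chloroform:methanol (2:1), resolve the lipids by TLC and count the cholesteryl ester. Subtract a no-enzyme blank to remove background.
8. Divide each rate by that of the DMSO sample of the same age, which corrects for enzyme decay.

When the diluted enzyme reaches the vehicle rate, allowing for the small carryover effect, record the inhibition as reversible and report the earliest time at which that occurs.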